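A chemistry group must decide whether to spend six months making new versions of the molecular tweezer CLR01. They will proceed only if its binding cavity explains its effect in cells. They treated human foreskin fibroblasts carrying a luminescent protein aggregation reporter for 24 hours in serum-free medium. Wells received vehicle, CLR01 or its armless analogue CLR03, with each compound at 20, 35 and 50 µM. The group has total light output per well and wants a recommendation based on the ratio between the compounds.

**Question 1. Can these ratios settle the decision?**

They cannot, because every CLR03 dose lies where the control may injure cells. Under these conditions, expect CLR03 to lower MTT viability somewhere above 16.7 µM, while CLR01 is tolerated through 50 µM. Fewer healthy cells give less light. If CLR01 leaves a fraction r of the vehicle signal and CLR03 leaves a fraction v of the cells, the ratio is about r/v. Supposing both were 0.7, a real 30% inhibition would vanish, and the group might abandon a sound project.

**Question 2. What should the group do first?**

It should find each compound's tolerated range. That means titrating both at the reporter assay's density, medium and duration, with several points between 15 and 50 µM. Nuclei should be counted alongside MTT, which reflects metabolism. A rule fixed beforehand, such as 90% of vehicle viability, then gives each compound its own ceiling.

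Next, the group should rerun the reporter at equal doses below both ceilings, probably 5 and 15 µM. CLR03 wells should resemble vehicle in cell count and light output. If both drop, the dose must come down. Dividing light by cell count is no remedy, since stressed survivors may behave differently. Adding serum is also unsafe, as 20% fetal calf serum abolishes CLR01's antiviral activity and might suppress this effect too.

**Question 3. Which outcome would justify the synthesis?**

Inhibition by CLR01 beside an equal, harmless and inactive dose of CLR03 would support it. Higher CLR01 doses should be compared with vehicle, with viability measured in parallel. If only those doses work, the cavity's role remains untested.

The 16.7 µM guide rests on little evidence, so the group's own titration takes precedence and needs repeating when cells, medium, timing or batch change. If CLR03 proves harmless through 50 µM, the original ratios are usable.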